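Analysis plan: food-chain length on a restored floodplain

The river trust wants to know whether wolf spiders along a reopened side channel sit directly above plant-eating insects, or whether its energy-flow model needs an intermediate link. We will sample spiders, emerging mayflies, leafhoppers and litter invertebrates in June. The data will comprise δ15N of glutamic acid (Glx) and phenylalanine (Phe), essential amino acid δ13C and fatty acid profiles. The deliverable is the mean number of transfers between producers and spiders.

The number of transfers is the spiders' trophic position (TP) minus one, so any bias in TP passes straight into the model. Streamside wolf spiders appear to add much less to Glx−Phe than the 7.6‰ that the standard equation expects. That equation would probably drop about three quarters of a transfer, enough to conceal most of the link in question. We will therefore account for the spider step on its own.

1. We will establish that the aquatic prey rely on algae, then use the carbon isotope and fatty acid data to estimate f, the algal rather than C3 plant share of dietary protein. Spiders and each prey group need their own estimates, because an error of 0.1 is worth about 0.15 of a transfer.

2. We will set each baseline as β_mix = 3.4f − 8.4(1 − f). We will not anchor it by assigning prey to TP 2. Common streambank detritivores and some nominal herbivores score half to one level higher, and anchoring would remove that length from the chain.

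3. We will calculate spider positions with a working enrichment of 1.89‰, assuming one spider step per chain:

   TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

4. We will place the prey with TP = 1 + (δ15N_Glx − δ15N_Phe − β_mix) / 7.64, to show which groups could supply any extra length.

5. We will propagate error by Monte Carlo sampling of f, the measurements and the constants. The standard deviations will be 1.39‰ for spider enrichment, whose size is only loosely known, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

6. We will subtract one from each simulated spider TP. If the resulting interval lies above two transfers, we will advise adding an intermediate link, weighted to match the estimated mean. If it includes two, we will advise keeping the simpler model and running it across that interval.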